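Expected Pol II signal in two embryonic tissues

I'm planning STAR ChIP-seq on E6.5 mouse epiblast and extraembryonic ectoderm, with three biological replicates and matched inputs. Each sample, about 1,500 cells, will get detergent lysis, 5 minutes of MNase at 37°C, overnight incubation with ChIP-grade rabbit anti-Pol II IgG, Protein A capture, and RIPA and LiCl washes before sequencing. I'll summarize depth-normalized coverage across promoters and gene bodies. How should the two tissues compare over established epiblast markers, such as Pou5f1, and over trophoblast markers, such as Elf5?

Your 1,500 cells supply roughly 3,000 or more copies of each autosomal locus, only some of which will carry polymerase at a given position. Since nothing is crosslinked, the first question is whether that polymerase stays on its DNA. Loosely bound preinitiation complexes will probably be lost during lysis and overnight incubation. Paused and elongating polymerases, however, clamp around an RNA–DNA hybrid and tolerate considerable salt and detergent, so a useful fraction should survive the RIPA and LiCl washes.

The next question is how much reaches the library. MNase releases polymerase with a protected stretch of DNA, sometimes with a neighbouring nucleosome. Some complexes will remain in insoluble material, and the shortest footprints may be lost in cleanup, so avoid selecting strictly for nucleosome-sized fragments. Rabbit IgG binds Protein A well, making capture an unlikely bottleneck. Together, these losses could leave weak genes undetected and promoter peaks patchy. To erase your comparison, though, they would have to reduce even strongly transcribed genes to background. That is less likely for nearly on/off markers summed over kilobases, and the losses should be similar in both tissues.

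Finally, MNase preferentially releases accessible chromatin, so nonspecific carryover could resemble polymerase at active promoters. Your matched inputs will show that bias, and enrichment above input extending through gene bodies would be hard to explain by accessibility alone.

I would expect higher promoter and gene-body Pol II signal over Pou5f1 and other epiblast markers in epiblast, and higher signal over Elf5 and other trophoblast markers in extraembryonic ectoderm, with housekeeping genes enriched in both. Give gene bodies the most weight, since silent developmental genes can retain promoter polymerase. The direction should be more dependable than the exact fold difference, particularly across each marker set.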